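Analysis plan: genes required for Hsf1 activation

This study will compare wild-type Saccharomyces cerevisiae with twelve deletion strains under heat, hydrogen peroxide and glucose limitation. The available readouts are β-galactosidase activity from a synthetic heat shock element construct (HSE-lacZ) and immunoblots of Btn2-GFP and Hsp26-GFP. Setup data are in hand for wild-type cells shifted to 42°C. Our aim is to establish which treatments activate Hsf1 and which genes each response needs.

The conventional analysis would call hits with lacZ and retain those confirmed by immunoblot. We will not apply that filter, because it could reject two real responses. Despite strong heat induction, HSE-lacZ may detect peroxide and largely miss starvation, whereas the tagged proteins may show the opposite preference.

1. Both reporter types will be built in every background and assayed at OD600 0.2-0.8.
2. Before any mutant is scored, each reporter will be tested against each stress in wild type, across doses and times. Laboratories report mixed results, so the analyst must verify the preferences locally.
3. Fold induction will equal treated signal divided by matched mock signal, after normalizing lacZ to total protein and GFP bands to actin.
4. Each stress will be assigned its reproducible responders. One responding reporter will suffice for a candidate, and a flat panel will be recorded as "activation not detected."
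5. Hsf1 dependence will be tested by mutating the responding promoter's HSEs.
6. Deletions will be scored with the assigned reporter, using a second stress to show that it still functions.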